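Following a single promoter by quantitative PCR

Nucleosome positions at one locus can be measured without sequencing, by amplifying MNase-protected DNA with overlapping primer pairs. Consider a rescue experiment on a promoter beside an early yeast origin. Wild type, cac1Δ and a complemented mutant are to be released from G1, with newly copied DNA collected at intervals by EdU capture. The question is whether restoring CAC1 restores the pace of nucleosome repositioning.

Use density labelling for all three strains. EdU at 50 μM, though tolerated by wild type, can provoke checkpoint signalling and severely hinder replication in cac1Δ. Apparent rescue might therefore reflect restored tolerance of the label. Support for this sensitivity is qualitative, so examine S phase and checkpoint status in labelled and unlabelled cultures.

Make the DNA uniformly heavy using ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, switch to light medium during arrest, and release without EdU. Separate purified nucleosomal DNA in CsCl, dialyse, and run every primer pair on both the copied (heavy-light) and uncopied (heavy-heavy) fractions.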